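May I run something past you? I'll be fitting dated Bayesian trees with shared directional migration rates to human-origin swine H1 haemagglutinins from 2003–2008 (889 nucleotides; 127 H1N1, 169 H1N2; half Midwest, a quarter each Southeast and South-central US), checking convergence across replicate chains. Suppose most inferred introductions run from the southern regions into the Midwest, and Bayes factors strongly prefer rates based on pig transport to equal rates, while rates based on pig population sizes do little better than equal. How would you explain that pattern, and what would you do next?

My first question is whether the regions differ in a way that could create direction without real migration. The Midwest has twice as many sequences as either southern region, and that imbalance need not cancel between models, because discrete-state reconstruction treats sampled locations as data. However, a heavily sampled region tends to be assigned to ancestral nodes and so looks like a source. Here it comes out as the sink. To reverse that, I would need many unsampled Midwestern ancestors behind the southern lineages. The Midwest holds most US pigs, so it may be somewhat undersampled per animal, but I doubt that would repeatedly nest Midwestern viruses within southern diversity in both datasets.

I also wonder what separates the transport model from its competitors besides transport itself. It is strongly asymmetric, and three regions give only six directional rates, so another predictor pointing towards the Midwest could fit similarly. That limits how uniquely the Bayes factors identify the cause. Still, a rival would need to move swine-adapted viruses repeatedly over long distances in that same direction, and shipment of live pigs is much the likeliest means. Separate introductions from humans could masquerade as migration if pooled, but separate trees for the two lineages largely deal with that.

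I would therefore explain the pattern as viruses travelling with young pigs shipped from the Southeast and South-central states to the Corn Belt for finishing. Population size does poorly because it says how many hosts there are, but little about where they go. The Midwest is mainly a recipient and mixing ground for these lineages. Next I would estimate directional Markov jump counts with credible intervals, confirm them in subsamples balanced by region and year, and then sequence whole genomes to test whether the converging lineages reassort in the Midwest. Sampling pigs at shipment and arrival would test the route directly.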